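After a night in bafilomycin, a protein bound for destruction in lysosomes may be found sitting in the Golgi. The drug is meant to halt lysosomal digestion, but both compartments use the proton pump it inhibits, and export from the Golgi probably stalls.

Atirmociclib, an inhibitor of the cell-cycle enzyme CDK4, springs a similar surprise. Proliferation proteins decline at moderate doses, yet several return at high ones, probably because related enzymes become inhibited and cells halt where those proteins are plentiful.

In both, an unintended action appears to hide the intended one.

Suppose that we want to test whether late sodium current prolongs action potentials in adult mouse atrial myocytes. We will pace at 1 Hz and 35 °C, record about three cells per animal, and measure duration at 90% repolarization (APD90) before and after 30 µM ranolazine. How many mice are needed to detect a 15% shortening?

The calculation presumes that the drug moves the readout through a single route. If a second route pulls against the first, replication only sharpens a misleading average. Outward currents offer such a route here, as Golgi export and the related enzymes do above, and a well-powered study could wrongly dismiss late current.

In mouse ventricular cells, 30 µM ranolazine blocks late current but lengthens APD90. Its recognised potassium off-target, IKr, is negligible there, so others are presumably involved. Eleclazine, being more selective, shortens APD90 even without disease, which suggests a basal contribution from late current.

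Atrial currents differ, so neither response is assured. Before fixing animal numbers, pilot 10 µM eleclazine beside ranolazine and time-matched vehicle, checking block in voltage clamp. Opposite responses would implicate additional ranolazine targets. Size the study from eleclazine's percentage change and its variation between mice.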